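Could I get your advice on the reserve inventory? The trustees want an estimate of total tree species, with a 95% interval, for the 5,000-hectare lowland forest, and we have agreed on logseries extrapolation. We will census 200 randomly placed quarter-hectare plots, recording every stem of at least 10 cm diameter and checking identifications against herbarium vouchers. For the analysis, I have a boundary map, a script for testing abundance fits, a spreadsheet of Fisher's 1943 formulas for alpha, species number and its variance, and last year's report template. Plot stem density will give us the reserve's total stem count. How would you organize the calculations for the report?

The point estimate is straightforward, but Fisher's variance could give the trustees a misleadingly narrow interval. Your plots cover 50 hectares, or 1% of the reserve. Random placement makes the stem total defensible, and its error matters little because it enters through a logarithm. Vouchers should limit false splitting and lumping, provided distinct unnamed species stay in the count.

The trouble comes when the reserve's stem total goes into the variance formula. That formula describes variation among samples of a given size with alpha treated as known, and it levels off near 0.69 times alpha. It would therefore barely register that you extrapolated a hundredfold. For illustration, 25,000 stems and an alpha of 50 give about 311 observed species and 541 in the reserve, with a formula interval of only ±12. Yet each unit of error in alpha moves the total by about ten species, and the number of unseen species varies even when alpha is known.

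Clumping adds uncertainty because stems within a plot are not independent, so plots should be the sampling units. An ordinary bootstrap would tend to lose rare species and shift the estimates downward, making a jackknife more convenient. Patchy species may also be missed altogether, and a good abundance fit cannot verify that unseen tail, so I would consider underestimation the likelier bias.

Pool the counts, test the fit, solve S = α ln(1 + n/α) for alpha, and substitute the reserve's stem total for n. Replace the spreadsheet variance by omitting each plot in turn and repeating the whole calculation to obtain a jackknife variance. Add the predicted number of unseen species as their approximate Poisson variance, and take 1.96 times the square root of the sum as your margin. Report this as an approximate 95% interval for species with stems of at least 10 cm, conditional on the logseries holding across the reserve.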